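A polymer whose carbon vanishes from the water in a sludge test looks thoroughly biodegraded. That reading can be badly wrong. The microbes' oxygen use may show that they consumed far less, with the remainder probably stuck to sludge or glassware.

A brightly dyed batch of virus-like particles is similarly persuasive, although stray membrane vesicles in the same tube can hold almost all the colour, leaving the intended particles dim. Either way, one contributor gets the credit for a shared total.

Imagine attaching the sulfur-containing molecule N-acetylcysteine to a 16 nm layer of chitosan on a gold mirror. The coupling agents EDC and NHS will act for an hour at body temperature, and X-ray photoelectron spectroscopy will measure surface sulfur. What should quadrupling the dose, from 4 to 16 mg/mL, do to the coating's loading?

Sulfur is another shared total. The molecule is a thiol, and gold collects thiols much as the vesicles collect dye. Expect a higher reading that exaggerates what the chitosan carries.

There is also a hazard peculiar to such films: excess thiol apparently evicts them from the metal. More sulfur may mean less coating. The dose must therefore be chosen first by whether the layer survives. Compare its thickness with a sample given only buffer, and watch for a growing gold signal, because both warnings arrive before gold-bound sulfur is detectable. Exclude doses causing film loss or gold-bound sulfur, then use the lowest at which thiol sulfur stops increasing.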